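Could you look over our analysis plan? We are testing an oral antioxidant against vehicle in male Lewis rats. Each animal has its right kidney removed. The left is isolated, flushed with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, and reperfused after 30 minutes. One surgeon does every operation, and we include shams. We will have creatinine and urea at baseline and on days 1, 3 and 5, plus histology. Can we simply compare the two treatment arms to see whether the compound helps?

Yes. The flush becomes a concern when it is saline. Cold saline can leave a rat kidney with worse, longer-lasting injury than 30 minutes spent warm and full of blood, which is only a mild insult. Saline is about as harmful at 4 °C as at 15 °C, while preservation solution does less damage and works best at 4 °C. You already use HTK at 4 °C in both arms, so go ahead as planned.

1. Randomize the rats, and keep the surgeon and histology scorer blind to treatment.
2. Hold flush volume, pressure and ischemia time constant.
3. Make day 1 creatinine the primary outcome, and compare the arms with a two-sided test and a confidence interval.
4. Use the later blood samples and necrosis scores to describe recovery.

Evidence on flush fluids is limited and differs between laboratories, so check your own model. Shams should stay normal, and vehicle animals should show enough injury for a benefit to be measurable. The difference between arms then estimates the compound's effect.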